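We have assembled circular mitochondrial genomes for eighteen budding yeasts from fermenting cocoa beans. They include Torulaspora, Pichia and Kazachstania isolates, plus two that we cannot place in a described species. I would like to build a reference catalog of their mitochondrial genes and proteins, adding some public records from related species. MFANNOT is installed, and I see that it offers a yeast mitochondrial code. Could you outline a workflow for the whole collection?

Use one genetic code to locate the genes, and make a separate decision about how to translate them. With the yeast mitochondrial code, table 3, MFANNOT allows genes to begin at AUA. That triplet is plentiful in AT-rich flanking DNA but is not an established initiator in these mitochondria, so many genes acquire a false upstream extension. The additions are in frame and trigger no internal stop warnings.

1. Annotate all eighteen assemblies with `-g 4`, the mold mitochondrial code. It has the same stops as table 3 and also reads UGA as tryptophan, so it will not break your genes.

2. Infer each species' code with Codetta or from conserved positions in protein alignments. Choose table 3 where CUN means threonine and table 4 where it means leucine. Many yeasts seem to reassign CUN while keeping AUA as isoleucine, so consider a custom table for those. Treat calls for rare codons as tentative, since further reassignments can be missed.

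3. Keep MFANNOT's proteins for species that really use table 4. For the others, extract and join the exons at the table 4 coordinates, translate with the chosen code, and enter that code in the exported records.

4. Curate the public records in the same way before adding them.

5. Verify that core genes open with AUG, and compare their lengths and aligned N-termini with curated homologs. Suspect any overhang that begins at AUA before the conserved methionine, unless direct evidence supports that start. A second run under table 3 will show how far the starts shift in your isolates.

6. Look separately for truncations, readthroughs and faulty intron boundaries. Some Kazachstania have genuine +1 frameshifts that must be annotated by hand.

If you change annotation software, recheck the starts, because other programs may permit alternative initiators even under table 4.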